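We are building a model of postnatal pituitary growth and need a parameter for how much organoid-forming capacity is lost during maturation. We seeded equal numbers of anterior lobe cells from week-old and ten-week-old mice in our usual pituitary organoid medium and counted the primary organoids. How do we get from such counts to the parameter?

Most people would divide pup counts by adult counts. But each count equals cells seeded × capable fraction × probability of outgrowth in that medium. With equal seeding:

Observed ratio = capacity ratio × (pup outgrowth probability ÷ adult outgrowth probability).

Factor-rich adult medium suppresses neonatal outgrowth, shrinking the last term and hiding the decline. Therefore, split fresh preparations of both ages between complete medium and base containing only RSPO1, EGF, SB202190 and cholera toxin. Evidence is limited, so confirm that pup yield rises while adult yield holds. Then use the reduced-medium ratio as an approximate, medium-dependent parameter.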